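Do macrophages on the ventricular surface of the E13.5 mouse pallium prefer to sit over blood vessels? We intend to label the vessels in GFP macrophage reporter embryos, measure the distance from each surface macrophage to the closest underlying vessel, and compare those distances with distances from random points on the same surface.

A measured distance reflects life only if the cell is still present and has stayed put. Slide-mounted cryosections fail both conditions: surface macrophages are markedly scarcer than in living embryos, and some lie in the lumen or on the glass. Random reference points cannot repair this, because we cannot assume that loss is independent of vessel position.

Avoiding freezing is insufficient, since bare tissue stained free-floating has normal density in some regions and almost no cells in others. We therefore need a preparation that preserves both number and place, as the following sequence largely does.

Fix intact embryos overnight at 4°C in 4% paraformaldehyde. Embed a hemisphere in 1% agarose and vibratome it at 500 µm. Transfer each slice, agarose included, to a coverslip bearing 1 mm corner pillars, then gently add further 1% agarose and a top coverslip. After setting, take off the coverslips and immunostain the encased slice.

Antibodies might not label evenly throughout, so inspect the vessel signal across your confocal stacks. Calculate distances at the depths where both labels are clear.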